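A test can miss its target because of what else is in the tube. Caterpillar oral secretions make rice leaves release hydrogen peroxide, which is measured through a light-producing reaction. Small molecules in those same secretions probably quench the light, so a responding leaf can appear indifferent.

Similarly, parasite DNA extracted from cat faeces comes with substances that impede its amplification by PCR, and a light infection may go unreported. Both tests work well on clean standards, and both failures are exposed by adding a known amount of target to the real sample.

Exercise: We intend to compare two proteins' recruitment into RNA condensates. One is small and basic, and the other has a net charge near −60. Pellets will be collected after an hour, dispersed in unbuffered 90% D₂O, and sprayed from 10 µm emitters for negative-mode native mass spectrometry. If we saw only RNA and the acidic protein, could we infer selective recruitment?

Solution: Absence is being inferred without evidence that the target is detectable in these surroundings, which may themselves mute it. The basic protein is the counterpart of the peroxide or parasite DNA, and D₂O that of the inhibitors. We risk inventing a preference that the condensate doesn't have.

The visible protein offers no reassurance. In negative mode, D₂O can obliterate the signals of basic proteins, probably through sodium adduction, while RNA and extremely acidic proteins largely escape, although few analytes have been examined.

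Make a known mixture of all three components in both H₂O and 90% D₂O, matching concentrations and emitters, and acquire both polarities. Preferential negative-mode loss with added adducts would implicate the solvent. Then re-examine the pellets in H₂O, or seek partial recovery with 1 µm emitters, ammonium acetate or about 100 V of in-source activation, which may break complexes.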